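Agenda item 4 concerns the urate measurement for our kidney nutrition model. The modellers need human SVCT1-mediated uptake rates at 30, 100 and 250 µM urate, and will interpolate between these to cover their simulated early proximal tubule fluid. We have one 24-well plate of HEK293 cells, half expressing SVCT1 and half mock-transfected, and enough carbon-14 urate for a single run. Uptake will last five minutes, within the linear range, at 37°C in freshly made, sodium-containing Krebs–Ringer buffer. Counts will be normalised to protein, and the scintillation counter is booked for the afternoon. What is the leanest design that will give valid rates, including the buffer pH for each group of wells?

Three concentrations in two cell populations make six conditions, allowing four wells each at a single pH. A second pH would leave only duplicates. Since each rate is a difference between SVCT1 and mock wells, with error from both, that sacrifice needs a physiological reason.

Tubular fluid does acidify, reaching about pH 6.7 to 6.8 late in the proximal tubule, and SVCT1 activity is sensitive to pH. The model, however, concerns early fluid, which begins as plasma ultrafiltrate at about 7.4 and has undergone only part of that fall. The three concentrations are also points on one interpolation curve, with no stated link to position along the tubule. Giving each its own pH would confound the two variables.

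Urate has a pKa near 5.5, so about 99% is ionised at pH 7.4. Its solubility at physiological sodium and 37°C is roughly 400 µM, leaving 250 µM safely dissolved in fresh buffer. Sodium exceeds substrate several hundredfold and cannot run out. A well holds about a microlitre of cells beneath several hundred microlitres of buffer, so even tenfold accumulation would remove only a few percent of the urate, consistent with the stated linearity.

Endogenous uptake and residual surface label vary with concentration, but matched mock wells account for both, making separate sodium-free wells unnecessary. Protein normalisation handles differences in cell number. Interpolation does not require a fitted Km, so no saturating concentration is needed. Dropping to triplicates would save little, because the plate is already available and the run cannot be repeated.

Use pH 7.4 in all 24 wells, with four SVCT1 and four mock wells at each of 30, 100 and 250 µM urate. Run the five-minute uptake as planned and report SVCT1 minus matched mock, in pmol per minute per mg protein, with standard errors. Confidence in this design is high.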